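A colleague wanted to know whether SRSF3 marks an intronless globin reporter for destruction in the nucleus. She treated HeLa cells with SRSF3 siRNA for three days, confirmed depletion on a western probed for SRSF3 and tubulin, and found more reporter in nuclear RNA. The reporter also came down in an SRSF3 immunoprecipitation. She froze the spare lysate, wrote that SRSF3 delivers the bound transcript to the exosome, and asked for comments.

The western needs more antibodies before that sentence can stand. In HeLa cells, SRSF3 knockdown also lowers RBM7, ZCCHC8 and MTR4, the subunits of the exosome adaptor NEXT. Their loss could explain much or all of the accumulation, even for an RNA that SRSF3 binds. Tubulin would reveal none of this.

She should thaw the control and knockdown lysates and probe for those three proteins, along with SRSF3, RRP40 and tubulin. A dilution series of control lysate will let her estimate each loss. She should also measure a promoter upstream transcript, a known NEXT substrate, in her nuclear RNA, with RRP40 knockdown as a positive control. If it rises with the reporter, she should suspect a general decay defect.

To test direct action, she could mutate the reporter's SRSF3 sites and measure decay in undepleted cells, following both nuclear and cytoplasmic RNA because SRSF3 also aids export.

For now, her draft should read: "SRSF3 promotes reporter turnover, either directly or by maintaining NEXT levels." Both routes may operate.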